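Whatever clings to a structure tends to be measured as part of it. Take a purified photosystem, a complex of proteins and pigments. Stray carotenoid rides along, and if the wild type carries more than the mutant, the mutant seems to have lost a built-in pigment. You find out by gently repurifying both and seeing which differences persist. Keep that in mind as we go to sea.

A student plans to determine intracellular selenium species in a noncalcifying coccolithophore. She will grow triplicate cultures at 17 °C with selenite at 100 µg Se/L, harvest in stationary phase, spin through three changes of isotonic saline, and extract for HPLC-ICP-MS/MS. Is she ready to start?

Her cell corresponds to the complex, and adsorbed selenite to the stray pigment. Saline leaves some attached, so she will report too much internal selenite and too small an organic fraction.

Unlike the pigment chemist, she should change the solution as well as repeat the step. Phosphate dislodges more selenite, probably by competition, and leaves organic selenium largely alone. She needs 25 mM sodium phosphate, pH 7.5, in each of three cold centrifugal saline washes. Then, like the pigment chemist, she should remeasure what she kept. Have her analyse cell extracts after each wash, and test a fourth if selenite is still falling while the organic peaks hold.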